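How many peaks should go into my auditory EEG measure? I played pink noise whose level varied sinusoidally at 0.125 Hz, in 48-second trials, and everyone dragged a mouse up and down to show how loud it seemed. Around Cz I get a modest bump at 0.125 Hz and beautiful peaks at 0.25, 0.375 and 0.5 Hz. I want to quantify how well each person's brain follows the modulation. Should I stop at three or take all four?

Spectra like yours arise when several things repeat on the same eight-second schedule. The brain may follow the level slowly, each swell may trigger a short evoked response, and the listener judges and moves on every cycle. That last activity can strengthen harmonics while leaving the fundamental much the same. So take just one peak, 0.125 Hz. A total could largely describe the mouse task.

Strip the short responses out first. Make a copy of each trial smoothed with a 0.5-second moving mean. Filter that copy further with a 2-second median and then a Gaussian of 1-second full width at half maximum. Subtract the first copy from the original and add the second. From the resulting trial-averaged log spectrum, calculate L(0.125) − [L(0.125 − Δ) + L(0.125 + Δ)]/2, with Δ = 1/48 Hz.

Your bump may not survive. Unless scores are above zero across listeners and phase coherence, |mean(exp(iφ))|, beats random phases, the finding is no reliable response.

The evidence here is thin, so check with listening-only runs, and use any harmonics that persist from those runs. Until then, list yours separately as possibly task-related and call the fundamental provisional.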